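# Do not trust a standard BaEV titre on human cells that lack ASCT2

In HEK293T cells, vectors pseudotyped with the baboon endogenous retrovirus (BaEV) envelope enter far less efficiently through human ASCT1 than through human ASCT2, so a standard titre mainly reflects ASCT2. A multiplicity of infection (MOI) of 3 transduces most ASCT2-expressing cells, but only about one per thousand double-knockout cells given back human ASCT1. Adding a modest margin to the usual dose can therefore leave you hundreds of times short of cells.

1. If you only need gene delivery, use the VSV-G envelope. It works without ASCT2, although it gives up ASCT-specific entry and is not established as better in a direct comparison.

2. If you need BaEV, check your target first. Apply one reporter stock at MOI 0.1, 1 and 3 to target, ASCT2-positive parental and, ideally, double-knockout cells, with mock and VSV-G controls. On day 3, count at least 100,000 cells per sample by flow cytometry. Compare titres at unsaturated doses. If they are similar, dose from the target's titre. If only BaEV is low, change envelope or continue below. If VSV-G is also low, investigate cell health or a general block. This measures the shortfall without explaining it.

3. If you keep BaEV, spinoculate at MOI 3, at 1,200×g and 23 °C for 2 hours. This raises entry several-fold but leaves most of the gap. Background also rises, so measure it on identically treated double-knockout cells.

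4. Then try sizing your sort from the background-subtracted positive fraction, although this is not an established remedy. Divide the cells you need by that fraction and by your sort recovery. At 0.1% positivity and 50% recovery, collecting 100,000 cells means sorting 200 million. Alternatively, try sorting a few, expanding them and rechecking reporter and receptor expression.

5. Do not substitute a fusion assay for the check. Overexpressed human ASCT1 supports strong BaEV-driven cell fusion despite poor vector entry, for unknown reasons.

The gap is known for alpharetroviral vectors with a truncated envelope tail and for overexpressed, GFP-tagged receptors. The tag or HEK293T glycosylation might influence its size. It is not established for endogenous ASCT1, primary cells, lentiviral vectors or full-length envelope. Mouse ASCT1 is an exception and admits BaEV vectors even at low doses.

The usual dose with a modest margin is right when your target has ample human ASCT2 and resembles your titration cells. If your human target lacks ASCT2, choose VSV-G unless you need BaEV entry, and in that case commit only if the measured fraction fits your vector supply and sorter time.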